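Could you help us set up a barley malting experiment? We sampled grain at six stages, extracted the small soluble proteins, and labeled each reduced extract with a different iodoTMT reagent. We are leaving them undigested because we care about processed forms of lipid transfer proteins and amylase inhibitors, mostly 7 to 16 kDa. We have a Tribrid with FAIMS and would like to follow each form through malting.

Build the run around separate identification and quantification spectra. Undigested proteins need a much harder collision to shed reporters than to yield readable fragments. A compromise such as stepped HCD at 30/40/50% can leave about three in four cysteine-containing hits without a full time course.

1. Select precursors with a 2 m/z window, and step the FAIMS compensation voltage to improve depth and lessen compression.
2. Trigger both a 25% CID scan and an 80% HCD scan on each one, using normalized energies. The first identifies the form and the second measures it. This is the step that should about double your usable time courses, despite a shorter identification list.
3. Merge reporter signals in FLASHDeconv across scans within 10 ppm in deconvolved mass and 30 seconds.
4. Report only forms with cysteine and signal at all six stages.

Expect some 40% of cysteine-containing hits to remain incomplete. That guidance derives largely from bacterial lysate, and your cysteine-rich proteins may behave differently, so tally complete reporter sets in a trial injection.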